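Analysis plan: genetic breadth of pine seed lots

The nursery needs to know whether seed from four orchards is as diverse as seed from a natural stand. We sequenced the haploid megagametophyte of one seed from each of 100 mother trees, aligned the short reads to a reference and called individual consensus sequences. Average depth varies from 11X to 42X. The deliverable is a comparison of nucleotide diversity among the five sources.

Select samples by sequencing depth, and allow missing calls among those retained. Lightly sequenced samples tend to understate differences. Restricting the analysis to sites called in nearly every seed may appear to cure this, but it preferentially eliminates polymorphism and leaves sequence resembling the reference.

Apply quality masks to each sample separately. Define distance as the fraction of bases that differ among all those called in both members of a pair, including invariant bases.

To locate the cutoff, graph depth against reference distance and against mean distance to one panel about equally related to all sources. Take the start of the plateau. The size of the effect in pine is uncertain, so these graphs must decide.

Estimate each source's π as the mean distance among its qualifying samples. If fewer than two qualify, express its π as a fraction of that in depth-matched natural-stand samples, across identical regions.

If a remaining trend rivals the source differences, fit it as f and multiply distances by f(standard depth)/f(observed depth). Base nursery advice on relative values.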